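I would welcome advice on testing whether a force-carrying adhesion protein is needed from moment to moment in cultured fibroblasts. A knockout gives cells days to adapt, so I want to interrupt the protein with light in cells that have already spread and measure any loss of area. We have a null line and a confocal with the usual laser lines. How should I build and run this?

Your most important choice is the breakable element. Use AsLOV2(V416L) bound to Zdk2. In talin, this pair often produces collapse in tens of seconds under faint blue light, while the obvious alternative, PhoCl, leaves cells spread despite minutes of strong violet light.

1. At an insertion-tolerant position, divide the protein into N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment.
2. Verify that rescuing your null line in the dark takes both chains. Outside talin-1 and desmoplakin II, establish that the pair holds in darkness and lets go in light before trusting it.
3. Acquire images at 514 and 561 nm, avoiding 488 nm, which loosens the pair.
4. Deliver repeated 458 nm pulses, initially about 3.2 mW/cm² with four scan iterations.
5. Expose the light-insensitive C450A/L514K/G528A/L531E/N538E control equally, reducing the dose if it responds.
6. Measure area and color separation against baseline and unlit regions. Overlap doesn't disprove release. With little response and no separation, try shorter intervals that still spare the control.

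Withhold any verdict of dispensability until you have confirmed release and challenged the cells mechanically.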